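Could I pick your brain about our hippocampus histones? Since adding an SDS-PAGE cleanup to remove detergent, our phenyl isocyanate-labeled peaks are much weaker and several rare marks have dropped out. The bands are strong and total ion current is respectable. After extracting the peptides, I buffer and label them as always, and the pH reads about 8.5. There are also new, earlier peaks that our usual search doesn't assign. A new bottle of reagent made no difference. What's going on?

My best bet is incomplete labeling. A phenyl isocyanate recipe that works in solution can leave much of a gel extract unlabeled, even with fresh reagent at the right pH. The early peaks would then be peptides with free N-termini, which are less hydrophobic and invisible to a search that requires the label.

To check, search an existing run with N-terminal phenyl isocyanate (+119.037 Da) as a variable modification. If the early peaks are your usual peptides without the label, incomplete labeling is confirmed. Then, on spare extract, try 3 µl of fresh 5% (v/v) reagent in acetonitrile per 10 µl of buffered peptides for 90 minutes at 37 °C, instead of the usual 1% for an hour, and see whether those peaks shrink. Extra time alone may not suffice.

Carryover may contribute, since ammonium bicarbonate, Tris and glycine consume the reagent. To test this, label a clean histone digest with and without extract from a blank gel piece processed identically.

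For the next batch, fix the gel, wash the diced bands three or four times alternating water and 50% acetonitrile, and use 50 mM triethylammonium bicarbonate from destaining onward. Extract with 50% then 100% acetonitrile, omitting formic acid, which impairs labeling. Leftover peptides can often be rescued by drying them from water two or three times and relabeling. Tris and glycine need C18 cleanup instead, which risks losing short hydrophilic peptides such as the H3K4 forms.

If the early peaks prove to have propionylated N-termini, anhydride is reaching the digest, so wash more thoroughly before trypsin. Should the gel remain troublesome, remove detergent with SP3 beads instead.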